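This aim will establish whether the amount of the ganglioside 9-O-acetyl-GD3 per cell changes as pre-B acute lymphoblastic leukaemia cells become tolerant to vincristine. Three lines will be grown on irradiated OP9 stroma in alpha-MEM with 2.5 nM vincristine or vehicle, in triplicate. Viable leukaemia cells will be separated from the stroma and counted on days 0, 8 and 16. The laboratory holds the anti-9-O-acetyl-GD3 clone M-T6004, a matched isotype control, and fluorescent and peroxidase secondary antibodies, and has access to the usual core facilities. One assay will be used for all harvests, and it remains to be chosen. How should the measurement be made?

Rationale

The quantity sought is the amount per cell, so the assay must recover the ganglioside wherever it resides. Flow cytometry of intact cells is convenient with the antibodies held, but reports only accessible surface antigen. The lipid is made in the Golgi, reaches the plasma membrane and returns through endosomes. Vincristine disrupts the microtubules that organise this traffic, so surface staining could change while the total stays constant. Permeabilisation is an unreliable remedy, because alcohols and detergents can extract or redistribute gangliosides. This favours solvent extraction, followed by thin-layer chromatography and antibody overlay, which also separates the target from other molecules bearing a similar epitope.

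Extraction could itself alter the answer. The O-acetyl ester is labile in base, and the alkaline treatment commonly used to remove phospholipids would convert the target to ordinary GD3. Even mild alkalinity can move acetyl groups from position 7 to position 9, creating antigen. Phase partitioning could also divide the lipid between layers, so a total extract is preferable.

Material from outside the leukaemia cells matters less. OP9 cells would contribute lipid, but they are removed before counting, and ordinary washing removes most serum and debris. Ganglioside shed into the medium is no longer cellular and falls outside the aim. Tolerant cells may enlarge, which would complicate a claim about membrane density, but amount per cell remains well defined if loading follows viable counts.

All harvests will therefore be measured by high-performance thin-layer chromatography of chloroform and methanol extracts from equal numbers of washed, viable cells, overlaid with M-T6004 and the peroxidase secondary, with the isotype defining background. Two precautions apply. Processing will remain cool and neutral, without saponification or ammonia, and every plate will carry a dilution series of one aliquoted reference extract, so that treated and vehicle samples from all days are compared within the linear range. This is very likely to reveal a twofold change, although small differences may remain unresolved.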